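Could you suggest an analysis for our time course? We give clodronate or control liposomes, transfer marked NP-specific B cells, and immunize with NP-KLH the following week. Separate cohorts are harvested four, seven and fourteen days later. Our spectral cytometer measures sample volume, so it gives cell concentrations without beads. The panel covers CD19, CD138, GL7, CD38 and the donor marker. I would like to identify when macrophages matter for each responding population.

Every subset count is the product of total B cell number and that subset's frequency among B cells. Clodronate can depress the first term heavily, even twelve days after injection. Your raw curves could therefore suggest delayed priming when they simply trace the pool's loss and recovery.

Graph total B cells at each harvest separately from the response. If treatment lowers them, build your main curves from 100 × donor subset events ÷ B cell events within each spleen. Retain CD138-positive cells with weak CD19, and switch to a host-only denominator if donors expand substantially. Compare log values at each day, with experiment as a block. Look for days when a population is reduced both in these curves and as a fraction of donor cells.

This approach has modest support, and results vary by lab, so add unimmunized recipients of both treatments at each harvest. Keep the frequencies if baseline donor frequencies are alike. Return to counts if baseline donor numbers are alike instead. When both differ, divide responding counts by the matching mean baseline donor count.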